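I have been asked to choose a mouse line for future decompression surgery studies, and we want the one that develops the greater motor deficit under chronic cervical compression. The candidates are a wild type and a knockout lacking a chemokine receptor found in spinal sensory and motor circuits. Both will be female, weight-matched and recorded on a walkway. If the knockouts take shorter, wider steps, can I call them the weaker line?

Most people would worry about body size, but the weight matching largely answers that.

What bothers me is that the lines may differ in another quantity entering the same score. Any such quantity gets counted as the thing being measured. An MRI index of water flow beside brain vessels reads high, for example, wherever nerve fibres happen to run the same way.

For me that quantity is pain. Sore knockouts could look weaker, and I might select the line with less deficit to repair.

So I could claim only altered gait. A manipulation can spare motor capacity while heightening sensitivity, and guarding probably then reverses the ranking. I will add fortnightly von Frey and tail flick tests from baseline, shams included. At the endpoint I will time swims at 25–30°C, where paws bear little load, and only then begin five days of rotarod training, since earlier exercise might alter progression. I will call the knockouts weaker only if they also swim and run worse relative to their shams.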